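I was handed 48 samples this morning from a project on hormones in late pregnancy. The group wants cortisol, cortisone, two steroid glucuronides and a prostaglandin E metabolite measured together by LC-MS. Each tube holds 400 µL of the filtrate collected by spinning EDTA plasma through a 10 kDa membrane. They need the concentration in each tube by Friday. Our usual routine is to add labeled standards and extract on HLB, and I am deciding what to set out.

With this panel, my concern would be losing protein-bound hormone in the pellet when whole plasma is precipitated. That is where a brief proteinase K digestion before zinc sulfate and methanol helps, probably by releasing analytes before the protein comes down.

These tubes, however, contain what passed through a 10 kDa membrane. Albumin and the hormone-binding globulins are several times larger than that cutoff and stayed behind. I have no carrier proteins to digest and no protein pellet to lose anything in. The bound hormone was removed with its carriers, so an enzyme could not bring it back and would only add protein to a clean sample.

I will follow our routine. I will add the labeled standards, load onto conditioned HLB, wash with water and 5% acetonitrile, and elute with acetonitrile. The usual blanks and quality controls will go alongside, with calibrators low enough for unbound hormone. My report will label the values as ultrafiltrate concentrations so that nobody reads them as plasma totals.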